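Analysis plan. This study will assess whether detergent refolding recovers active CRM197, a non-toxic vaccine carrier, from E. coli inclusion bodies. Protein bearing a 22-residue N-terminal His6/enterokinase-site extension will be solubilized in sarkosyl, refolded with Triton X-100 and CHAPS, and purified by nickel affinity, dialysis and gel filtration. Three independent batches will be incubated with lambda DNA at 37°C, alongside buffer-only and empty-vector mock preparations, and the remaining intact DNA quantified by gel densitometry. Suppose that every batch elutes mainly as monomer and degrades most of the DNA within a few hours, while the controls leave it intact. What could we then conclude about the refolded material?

Let's start with what cuts the DNA. CRM197 carries a substitution that disables ADP-ribosylation, but nuclease activity is a separate property attributed to it. A trace of E. coli nuclease could give the same gel, so we lean on the mock, which shares the host, detergents and purification and leaves the DNA intact. A contaminant would have to travel specifically with the inclusion bodies, then follow CRM197 through nickel affinity and gel filtration in all three batches. We can't strictly exclude that, but it is the less likely reading, and checking that activity tracks the monomer peak would tighten the case.

Next we have the 22-residue tag, which could hinder folding or access to DNA. To overturn our reading, it would have to create the activity, and a short affinity extension is very unlikely to do that. Partial inhibition would only mean that we underestimate the untagged protein, and the mainly monomeric elution argues against serious aggregation.

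So we can conclude that detergent refolding reproducibly yields soluble, mainly monomeric, tagged CRM197 with nuclease activity, which supports recovery of functional structure. We haven't measured what fraction is correctly folded, or shown equivalence to native CRM197 as a vaccine carrier. Those claims would need structural and immunological comparison with an untagged reference.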